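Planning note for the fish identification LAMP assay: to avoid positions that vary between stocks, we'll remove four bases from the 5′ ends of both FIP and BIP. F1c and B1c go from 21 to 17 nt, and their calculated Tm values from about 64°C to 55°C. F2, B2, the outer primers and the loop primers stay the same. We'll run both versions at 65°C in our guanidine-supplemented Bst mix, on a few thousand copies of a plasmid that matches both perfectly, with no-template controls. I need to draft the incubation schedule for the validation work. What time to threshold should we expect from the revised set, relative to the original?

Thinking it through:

A Tm of 55°C in a 65°C reaction looks at first like a large delay. But that figure describes two separate strands meeting at micromolar concentration or below, and I need to consider what F1c and B1c actually do. Initial priming uses F2 and B2, which are unchanged. The shortened segments act after incorporation, folding back onto the same strand to form the dumbbell.

A partner tethered across a loop of roughly 40 to 60 bases has an effective concentration perhaps a hundred to a thousand times higher than the calculator assumes. For a 17-mer, each tenfold increase adds around 4°C, which puts the stem's melting point in the middle 60s. The magnesium in the mix adds a few degrees if the calculation omitted it. The hairpin also needn't stay closed, since it can refold many times a second and Bst only has to catch and extend it.

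The trimmed 5′ ends do become the self-priming 3′ ends in the copied strands, but those remain perfectly paired and simply start four bases along. Guanidine at the usual tens of millimolar is far below denaturing levels and generally speeds LAMP. A few thousand matched copies also make stochastic initiation a minor concern. I therefore doubt that folding becomes slower than primer invasion and strand synthesis.

I expect about the same time to threshold as the original, probably within a few minutes, and I'm fairly sure there will be no doubling or failure. I would draft the same incubation schedule for both sets and let the planned comparison and no-template controls fix the final cutoff.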